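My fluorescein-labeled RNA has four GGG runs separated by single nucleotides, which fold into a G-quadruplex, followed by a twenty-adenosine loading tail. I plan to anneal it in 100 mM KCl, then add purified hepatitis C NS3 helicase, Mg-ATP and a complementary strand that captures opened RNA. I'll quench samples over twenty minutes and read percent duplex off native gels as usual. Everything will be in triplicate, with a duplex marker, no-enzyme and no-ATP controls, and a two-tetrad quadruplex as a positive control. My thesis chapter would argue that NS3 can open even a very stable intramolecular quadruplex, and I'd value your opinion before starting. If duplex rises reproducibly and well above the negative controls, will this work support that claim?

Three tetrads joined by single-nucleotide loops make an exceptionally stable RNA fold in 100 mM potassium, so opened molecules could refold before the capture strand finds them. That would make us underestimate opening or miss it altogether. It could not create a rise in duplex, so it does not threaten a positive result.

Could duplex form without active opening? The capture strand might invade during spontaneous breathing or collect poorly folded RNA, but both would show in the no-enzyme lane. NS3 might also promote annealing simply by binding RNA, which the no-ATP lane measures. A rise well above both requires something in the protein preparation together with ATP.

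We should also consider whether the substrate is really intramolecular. Nothing obliges the four G runs in a quadruplex to come from one strand, so annealing in potassium could give a mixture of monomers and multistrand assemblies. Both might resist the capture strand alone, and both would give the same duplex once opened. If a third of the RNA were in assemblies and NS3 opened only those, we could see 30 percent duplex with clean controls while every intramolecular fold stayed shut. The two-tetrad control would show only that the enzyme works.

We cannot tell from the sequence how much of each form there will be, or which NS3 prefers. The native gel can tell us, provided we measure the starting bands too. The compact monomer should run ahead of the duplex, and assemblies usually behind it.

Rising duplex alone will therefore certainly not establish the claim. First assign the bands using the duplex marker and RNA annealed in potassium or lithium, where assemblies should diminish. Then follow every species as a fraction of its whole lane, claiming intramolecular opening only if the monomer falls faster than in the controls.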